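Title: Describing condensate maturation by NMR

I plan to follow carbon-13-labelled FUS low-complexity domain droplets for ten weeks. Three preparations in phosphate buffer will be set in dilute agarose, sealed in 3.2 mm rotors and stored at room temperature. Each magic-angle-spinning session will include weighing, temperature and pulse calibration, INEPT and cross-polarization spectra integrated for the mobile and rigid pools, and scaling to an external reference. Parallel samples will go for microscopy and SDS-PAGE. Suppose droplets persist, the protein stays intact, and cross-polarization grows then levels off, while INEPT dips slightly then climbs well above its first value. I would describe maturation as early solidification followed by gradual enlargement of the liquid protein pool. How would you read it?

A sealed rotor contains a fixed amount of labelled protein, so a growing liquid pool needs a source. Fresh FUS droplets and the surrounding solution should already hold most of it in liquid form. If some then solidifies and cross-polarization never falls, there is no obvious supply for a liquid pool well above its starting size. Material initially invisible to both experiments could provide one, but these spectra do not establish that.

Proteolysis could generate sharp, mobile fragments, although intact protein on the gels argues against it. Weighing addresses drying, while calibration and the external reference address instrumental drift. Spinning could redistribute protein within the coil, but agarose should restrain that, and it would not readily explain the late rise in just one signal.

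The larger risk is treating the integrals as amounts. INEPT transfer depends on how long coherence survives its delays, so faster local motion can give considerably more signal from the same number of carbons. Cross-polarization favours rigid segments, and segments moving at intermediate rates can be weak in both. Chains in a viscous, transiently connected droplet may therefore start out undercounted. As part of the FUS domain forms a fibril core, its flanking segments may become freer, or the remaining liquid may become less crowded. Either could raise INEPT while the amount of liquid protein falls. Results on whether INEPT actually rises as droplets age are mixed across laboratories. One fibril-bound chain can contribute to both spectra, and droplets that persist under the microscope need not remain liquid.

I would describe the result as rigid structure accumulating, followed by increased mobility or visibility of some segments, without claiming a larger liquid pool. Add one measurement to each session, a fully relaxed, quantitative direct-excitation carbon spectrum, to check that total signal is conserved and whether INEPT is rising per carbon present. I am fairly confident that the original description risks mistaking mobility for quantity, though unsure whether flexible fibril flanks or freer dissolved chains are responsible.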